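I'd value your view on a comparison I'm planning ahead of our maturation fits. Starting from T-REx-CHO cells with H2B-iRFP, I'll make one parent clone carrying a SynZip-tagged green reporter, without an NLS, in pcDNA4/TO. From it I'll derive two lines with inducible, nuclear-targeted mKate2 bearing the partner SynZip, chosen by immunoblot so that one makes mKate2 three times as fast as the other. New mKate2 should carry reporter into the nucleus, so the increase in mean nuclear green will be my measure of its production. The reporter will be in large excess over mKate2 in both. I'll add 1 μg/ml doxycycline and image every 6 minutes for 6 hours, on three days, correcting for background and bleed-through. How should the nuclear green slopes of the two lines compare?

At first glance I'd expect a threefold difference, since with reporter in excess, nuclear green should accumulate as fast as mKate2 is made.

That needs a steady reporter pool, though, so could doxycycline change it? At this dose it would hardly affect a constitutive reporter, but yours is in pcDNA4/TO, whose promoter carries Tet operators, and T-REx cells make Tet repressor. Doxycycline will switch on the reporter along with mKate2. A single green protein with a SynZip is only roughly 35 kDa, so it will diffuse into the nucleus without an NLS. Because it is in large excess, that rising free pool should dominate the nuclear signal, and both lines inherit it from the same parent. Background and bleed-through corrections won't remove it.

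So I'd expect similar slopes, with a ratio much nearer one than three, mostly reflecting reporter induction. You can see this contribution by giving doxycycline to the parent alone. Before fitting maturation, rebuild the parent with the reporter under a promoter without Tet operators, such as EF1α.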